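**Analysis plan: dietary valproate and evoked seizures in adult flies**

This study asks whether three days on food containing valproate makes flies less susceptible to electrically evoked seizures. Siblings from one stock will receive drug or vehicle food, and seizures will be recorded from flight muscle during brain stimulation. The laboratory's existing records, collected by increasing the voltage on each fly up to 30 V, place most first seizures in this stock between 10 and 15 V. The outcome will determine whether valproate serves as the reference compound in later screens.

**Rationale.** Trains that fail to evoke a seizure may suppress subsequent seizures despite five-minute rests. If valproate alters that protection, one ascending series could misrepresent its effect on baseline susceptibility. The evidence is sparse and concerns genotypes, so we will test whether it applies to this treatment.

**Allocation.** After piloting both starting voltages, we will randomize fresh flies from each diet to a low start (5, 10, 15, 20, 25 and 30 V) or a high start (20, 25 and 30 V). The high start is the essential safeguard, because its first train exceeds the usual threshold in a fly with no previous trains.

**Stimulation.** Trains will last 2 s, with 0.1 ms pulses at 200 Hz, and will be given five minutes apart until the first seizure. Preparations that lose their single-pulse giant fiber response will be reported as technical failures.

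**Primary outcome.** We will compare the fraction seizing between diets within each schedule using Fisher's exact test.

**Schedule dependence.** From these fractions we will calculate D = (drug − vehicle, low start) − (drug − vehicle, high start). Its approximate standard error is √Σ[p(1−p)/n], where p and n are the fraction seizing and size of each of the four groups. With twenty flies per group, D ± 1.96 standard errors spans roughly ±40 percentage points, so a nonsignificant result will not establish agreement.

**Secondary outcome.** First-seizure voltages will be described for low-start responders only and labeled as a selected subset. The high start cannot resolve thresholds below 20 V.

**Decisions.** Fewer seizures on valproate under both schedules will support its adoption. A reduction confined to the low start will suggest an effect of stimulation history, and we will add high-start groups that wait 15 minutes after mounting to check for an effect of elapsed time. Censored threshold models will be fitted only if each diet's fractions agree across schedules.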